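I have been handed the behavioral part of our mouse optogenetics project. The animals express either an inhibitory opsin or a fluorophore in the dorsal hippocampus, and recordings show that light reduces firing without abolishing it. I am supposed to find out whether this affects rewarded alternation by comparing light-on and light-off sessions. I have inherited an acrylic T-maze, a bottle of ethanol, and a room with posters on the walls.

Since some firing survives, I should ask what a mildly impaired mouse could still use. Ethanol helps with smell, but a chipped wall or rough joint would still mark the arm just visited. A normal score could conceal a real deficit.

I therefore want a second condition in which the maze turns between sample and choice. Turning my T would move the start, so I need a symmetrical cross with a movable barrier. I will always start at south with north closed. While the mouse is lifted out, I will rotate by 90° or 180°, mixing angles and directions, reset the barrier, and bait the opposite room location. Using only 180° would let it win by returning to the same piece of acrylic.

After standard training, I will allow at least four rotation sessions without light. Both groups then get both tasks, light on and off, counterbalanced and with matched delays and handling. My test is the virus-by-light interaction in each task.

I am borrowing this from limited chemogenetic work in rats, so I must first see that my tethered controls perform well above chance with rotation.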